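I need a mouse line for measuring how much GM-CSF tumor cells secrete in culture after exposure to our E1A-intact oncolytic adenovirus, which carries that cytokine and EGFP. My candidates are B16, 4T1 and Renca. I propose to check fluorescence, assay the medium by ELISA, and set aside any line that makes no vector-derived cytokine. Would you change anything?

Keep your screen. Poor reporter expression misleads when the aim is an immune response to the virus itself: B16 stays dark with the ZD55 backbone, yet its injected subcutaneous tumors respond strongly in immunocompetent mice. Your endpoint is protein secreted by tumor cells, which requires transgene expression. Early viral protein or a response to the vector alone could not supply that measurement.

Include unexposed cells and a matched virus lacking GM-CSF to account for the cells' own cytokine. Select lines that secrete above those controls, and set the others aside.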